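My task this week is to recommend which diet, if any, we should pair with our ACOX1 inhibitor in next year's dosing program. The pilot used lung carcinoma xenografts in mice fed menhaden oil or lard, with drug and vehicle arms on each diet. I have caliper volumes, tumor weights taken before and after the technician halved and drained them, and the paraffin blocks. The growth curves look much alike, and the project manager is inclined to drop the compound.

Menhaden oil is rich in omega-3 fats, and we combined it with an inhibitor of fatty acid oxidation. That pairing can deplete cancer cells without shrinking the tumor, apparently because fluid, necrosis and perhaps stroma fill the space. A decision from these curves could discard a working combination.

Before recommending anything, I need at least three evenly spaced, complete sections per tumor, stained for pan-keratin, vimentin and nuclei, with adjacent H&E. I will score whole scans blind, accepting only keratin-positive cells with intact nuclei outside necrosis. Their area divided by total tissue area, including necrosis and stroma but omitting skin, tears and cavities, is the viable fraction. Multiplying by drained weight gives each mouse's burden.

My recommendation will rest on drug versus vehicle within each diet and the diet-by-drug interaction on log burden, with size secondary. Evidence for this masking is limited, so I will check whether composition explains any disagreement with size. Since I am choosing this endpoint after seeing the curves, next year's protocol must prespecify it for confirmation.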